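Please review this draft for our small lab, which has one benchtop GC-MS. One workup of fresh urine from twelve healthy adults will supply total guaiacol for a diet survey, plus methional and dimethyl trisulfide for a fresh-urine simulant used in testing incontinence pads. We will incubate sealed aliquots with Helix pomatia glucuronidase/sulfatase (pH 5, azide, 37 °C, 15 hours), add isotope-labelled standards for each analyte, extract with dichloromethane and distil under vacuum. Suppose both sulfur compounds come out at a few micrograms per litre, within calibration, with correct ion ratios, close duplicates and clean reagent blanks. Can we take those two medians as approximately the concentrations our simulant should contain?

The simulant needs the free concentrations in freshly voided urine, so I need to know whether this workup preserves them. Correct ion ratios and in-range responses make misidentification or extrapolation unlikely. Both compounds could be lost during extraction and distillation, but their labelled standards correct for that. Clean blanks argue against reagent contamination, and azide should suppress bacterial growth.

The standards only go in after 15 hours at 37 °C, though, so at best I am measuring what was present at the end of the incubation. That step is there to release guaiacol from its conjugates. Neither sulfur measurement needs it, and both could be changed by it.

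Urine contains methionine at milligrams per litre, and methionine yields methional through Strecker chemistry or other oxidation. Converting roughly a tenth of a percent would supply a few micrograms per litre, the entire result. Methional can in turn release methanethiol, whose oxidation in the presence of other sulfur species gives dimethyl trisulfide. Helix pomatia preparations are also crude mixtures with side activities that might act on urinary precursors. Sealing and azide would not reliably stop these routes. I don't know the actual yields, and losses of the original compounds are possible too, but very little chemistry is needed to dominate the measurement.

Would the checks expose this? A reagent blank contains no urinary precursors, duplicates would react alike, and newly formed methional has the same spectrum as the original. Everything could pass while the pads ended up being tested against the odour of warm, aged, enzyme-treated urine.

The risk that the workup generated much of these two compounds is too substantial for me to use the medians, even as approximations. I would keep the hydrolysis for guaiacol and set the simulant from separate fresh aliquots, spiked with the labelled standards at collection and extracted promptly in the cold without enzyme or incubation. That can be done on the same GC-MS.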